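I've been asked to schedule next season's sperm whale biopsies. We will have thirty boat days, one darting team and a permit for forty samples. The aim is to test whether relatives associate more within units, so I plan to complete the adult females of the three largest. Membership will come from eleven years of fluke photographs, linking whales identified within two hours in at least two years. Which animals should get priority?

My priorities depend on unit size, and that size comes from a running total of relationships. A tally that never drops a connection can fuse groups, but can never show how long they lived separately. Picking the biggest may even favour such composites.

If one of my large units is really two that gradually joined, I could spend the permit completing what should be two small units, each with little power. Analysed as one, they could also give a kinship correlation that mainly reflects two families' years apart. I can't tell from the pooled list whether this applies.

So the schedule waits on the sightings. The two-hour, two-year rule never retires a link, and a merger can leave so many that removing single bridges reveals nothing. For each well-observed year, I'll calculate daily half-weight indices, counting whales as together when they share a coordinated cluster within about 40 metres. I'll flag modularity above roughly 0.3 and tabulate the subsets' days together and apart. Matrilines that come and go will stay in one unit, with modules labelled. Sets that move steadily into near-constant company will remain separate units, with their merger recorded. Then I'll rank units and allocate biopsies.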